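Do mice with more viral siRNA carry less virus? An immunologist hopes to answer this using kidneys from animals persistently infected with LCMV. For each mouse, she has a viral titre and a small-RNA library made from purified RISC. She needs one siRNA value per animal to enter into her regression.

More virus can supply more viral 5′-end fragments. These appear largely Dicer-independent, accompany RISC through purification, and tail from 20 nt into the 21–23-nt window. A size-based count could therefore track titre without reflecting dicing.

The fragments carry a non-templated 5′ G, so soft-clipped alignment can identify them. Restore clipped bases to read lengths, then calculate 1,000,000 × (all viral 21–23-mers − terminal 21–23-mers with that G) ÷ host miRNA reads. Subtracting every terminal read would also erase likely siRNAs. Because even this narrower subtraction may remove some, fit the regression with and without it.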